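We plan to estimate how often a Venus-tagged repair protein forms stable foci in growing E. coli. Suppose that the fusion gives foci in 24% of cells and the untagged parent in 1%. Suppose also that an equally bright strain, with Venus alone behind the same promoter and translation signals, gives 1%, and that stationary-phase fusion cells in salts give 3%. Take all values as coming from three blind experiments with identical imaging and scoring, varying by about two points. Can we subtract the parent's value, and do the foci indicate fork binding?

The right subtraction follows from the ways in which a cell can acquire a spot. It may contain an autofluorescent speck, a focus that comes from expressing the fluorophore, or a focus that depends on the tagged protein. Untagged cells display only the first kind. They fail as a baseline when the second kind is common, as when free Venus from the recG or rep promoter gives apparently immobile foci in about 30% of growing E. coli. That outcome differs between labs, which is why you should check it on your own setup for each target.

Here the supposed readings already contain that check.

1. Write U for the untagged percentage, V for the Venus-only percentage and F for the growing fusion's percentage. The excess attributable to the tagged protein is F − V.

2. Expand the customary difference as F − U = (F − V) + (V − U). The last term is the error made by using untagged cells as the baseline.

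3. Evaluate that term. V and U are both 1%, so V − U is zero within the variation of the measurement. Expression signals, brightness, imaging and scoring all match, so the result applies to this fusion. Whatever causes free Venus foci elsewhere, it adds nothing measurable here.

4. Subtract as usual. F − U = 24 − 1 = 23 percentage points, far above the variation of about two. Taking off a borrowed 30% would be wrong, because that figure is not a universal floor.

5. Test dependence on replication. Writing N for the non-replicating percentage gives F − N = 24 − 3 = 21 points, which is also well beyond the variation.

The fusion therefore exceeds both the fluorophore alone and the non-replicating cells, and no further baseline strain is needed. Use the untagged parent for the subtraction, report an excess of 23 percentage points, and interpret the foci as evidence of fork binding.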